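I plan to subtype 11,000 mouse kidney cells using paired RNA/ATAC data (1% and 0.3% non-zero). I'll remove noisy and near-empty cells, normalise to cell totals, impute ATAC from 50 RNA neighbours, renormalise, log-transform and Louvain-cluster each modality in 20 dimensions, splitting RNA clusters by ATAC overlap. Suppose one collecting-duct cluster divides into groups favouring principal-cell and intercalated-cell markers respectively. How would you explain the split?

My first question is what this kind of smoothing needs from its material. Neighbour averaging suits populations with many cells per type and enough RNA signal for neighbours usually to share an identity. Kidney should broadly qualify. Principal and intercalated cells have very different expression programmes, and among 11,000 cells I would roughly expect a hundred to several hundred of each, enough to support 50 neighbours. Very rare subtypes would fare worse.

With data this sparse, I wonder whether the split merely separates well-measured cells from poorly measured ones. Normalising to totals does not remove differences in dropout. But poor quality should mostly weaken markers across the board. To explain this result, it would have to enrich one coherent programme, such as Aqp2 and Aqp3, in one group and another, such as Atp6v1b1 and Foxi1, in the other. That is unlikely, although depth could misplace some borderline cells.

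I also notice that the imputed ATAC inherits the RNA neighbourhoods. Cells sharing neighbours acquire similar profiles, so the ATAC clusters are not independent evidence. This matters for crediting the split to chromatin, but it would hardly invent two established, opposing marker programmes. Louvain can merge small, related populations in a large dataset even when their local neighbourhoods remain distinct, and pooling accessibility over those neighbourhoods can make the boundary easier to find.

I would therefore explain the split as real principal and intercalated cells that the initial RNA clustering grouped together and the RNA-guided ATAC step resolved. I would confirm the labels using unsmoothed marker counts in cells of comparable depth, and I expect reclustering the collecting-duct RNA alone to recover much the same division. Before claiming that accessibility itself distinguishes them, I would pool each group's raw ATAC counts and look for reciprocal signal at those marker loci.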